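A detector adds together everything that falls within its channel, so a sample's other constituents can be mistaken for the target.

For example, chemists follow the breakdown of S-nitrosoglutathione by its falling ultraviolet absorbance. With a thiol and enough selenite, secondary products absorb at the same wavelength, and a finished reaction looks stalled. Repeating the late reading only repeats the error, whereas full spectra taken over time expose it.

Keep this in mind when requesting microscope time.

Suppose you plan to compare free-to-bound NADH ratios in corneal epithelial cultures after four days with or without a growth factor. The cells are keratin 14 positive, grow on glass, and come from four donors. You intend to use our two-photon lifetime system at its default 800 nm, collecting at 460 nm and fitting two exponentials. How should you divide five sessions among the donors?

This schedule also rests on one channel reporting one substance, and extra donors cannot average away a contributor that they all contain. NADH corresponds to the chemists' reactant, and keratin to their absorbing products. Keratin is present from the outset, however, so reading earlier won't help.

In keratinocytes, its 1.5 ns emission passes for bound NADH even in an excellent fit, with interference rising sharply from about 780 nm. We would suspect the same in corneal cells. Ratios would read low, and a change in keratin could masquerade as a metabolic response.

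Spend the first session sweeping 725–810 nm on your cells and on fibroblasts. If only yours climb toward 1.5 ns, suspect keratin. Fix excitation below the climb, normally at 720–750 nm. Then give each donor one session containing both treatments. Reserve sister dishes for keratin immunoblots, since shorter excitation doesn't eliminate the contribution, and label your ratios as apparent.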